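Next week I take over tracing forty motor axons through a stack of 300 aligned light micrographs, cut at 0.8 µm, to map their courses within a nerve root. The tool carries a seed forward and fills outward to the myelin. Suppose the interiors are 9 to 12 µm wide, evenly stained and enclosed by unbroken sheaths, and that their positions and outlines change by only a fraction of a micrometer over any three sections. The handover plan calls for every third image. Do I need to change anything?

The case to worry about is a nerve full of small axons, under about 4 µm inside. In rat cutaneous material of that kind, skipping sections makes each step fail so much more often that the total number of corrections rises.

My axons are far from that case. A seed near the middle has several micrometers of clearance, and the boundary moves by much less than one between the images I'd use. It will still land inside. Once there, it has an even interior to fill and a closed sheath to contain it. The profiles are also wide and nearly identical from one chosen image to the next, so the intervening sections would give the tool no useful help.

That makes the saving real, with 100 images to process instead of 300. I'll seed all forty axons centrally, let the tool run, and deal with any stops. Afterward I'll make the usual pass for swapped identities and pale spaces mistaken for axons. I'm keeping the handover plan and tracing at 2.4 µm.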